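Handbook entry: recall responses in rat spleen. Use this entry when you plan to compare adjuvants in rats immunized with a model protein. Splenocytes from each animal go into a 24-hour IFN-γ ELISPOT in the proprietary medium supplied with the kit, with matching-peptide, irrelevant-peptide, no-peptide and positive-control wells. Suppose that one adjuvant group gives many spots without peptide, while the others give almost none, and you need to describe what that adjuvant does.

Every well, quiet or busy, contains the same proprietary medium. With mouse splenocytes, such a medium can give high background in a single immunization group, so quiet neighboring groups do not prove activation in the animal. Whether rat cells behave this way is unknown, so check.

1. Record no-peptide counts for each rat, and freeze spare cells for retesting. Subtraction alone would understate recall if the same cells make spots with and without peptide.
2. Prepare serum-free RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin.
3. Run cells from affected and quiet rats in both media for 24 hours, with and without peptide. This step matters most, because it changes the medium while keeping the cells the same.
4. If recall collapses in RPMI, examine viability and positive controls, since dead cells also give clean wells. If both media stay high, investigate handling and activation in vivo. If neither does, suspect freezing or the first run.
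5. If only RPMI lowers background and recall survives, report the background as medium-dependent and compare all adjuvants in RPMI.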